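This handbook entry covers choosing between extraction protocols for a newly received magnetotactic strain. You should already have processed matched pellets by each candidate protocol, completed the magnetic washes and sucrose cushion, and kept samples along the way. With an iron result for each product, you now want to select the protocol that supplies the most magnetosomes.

1. Count DNA-stained cells before and after extraction to find the unlysed fraction, u. Survivors can pass through purification with all their iron, rewarding poor lysis.

2. Estimate the fractional overstatement as ku/[f(1 − u)]. Set relative cell recovery, k, to 0–1 and magnetite's fraction of cell iron, f, to 0.25–0.45, since both are uncertain.

3. Disregard leads within that range, because even 90% lysis can add roughly 25–45%.

4. Check products by electron microscopy, since the calculation is only an estimate. Wherever cells remain, repeat disruption, purification, and the assay before choosing.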